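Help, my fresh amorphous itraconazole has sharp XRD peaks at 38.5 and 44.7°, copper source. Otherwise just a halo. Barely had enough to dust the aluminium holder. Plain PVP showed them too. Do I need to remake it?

No, there's no need to remake it. Those peaks match aluminium's (111) and (200) reflections with copper radiation. The beam is reaching the holder through your thin sample, which is why PVP showed them too. Crystalline itraconazole has its strongest peaks at roughly 14 to 26°.

- For a cleaner pattern, transfer the same powder to a zero-background silicon holder, gather it in the centre and count for longer.
- Otherwise, scan the empty aluminium holder with the same settings and label its peaks on your pattern.

A dusting can hide a little crystallinity, so if that matters, check a few grains between crossed polars for bright crystals.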